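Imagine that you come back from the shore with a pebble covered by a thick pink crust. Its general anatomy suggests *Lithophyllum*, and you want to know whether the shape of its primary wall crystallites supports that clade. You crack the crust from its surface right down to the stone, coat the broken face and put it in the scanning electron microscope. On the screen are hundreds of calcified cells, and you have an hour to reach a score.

Most people zoom in on the middle, because the perithallus is plentiful and well calcified. Unfortunately, its primary crystallites often look like ragged rhomboids or shapeless grains, so you can write "granular" for an alga that makes perfectly good plates. Photographing more cells there just repeats the error. The crystals may have dissolved and regrown, although nobody has proved that.

What matters most is that you move to the hypothallus. At low magnification, follow the fracture down to the cells growing directly on the stone. You might think them too old to trust, yet they show the clearest plates. If they are crushed, find a buried conceptacle and look near its pore canal for prostrate cells spreading over the roof. That is a secondary hypothallus, and you can use it instead.

Now magnify a boundary where two filaments meet. Skip the cross walls within a filament, which carry little or no primary calcification. Working outward from the lumen, pass the granular lining, pass the radial secondary rods, and stop at the outermost layer, whose crystallites lie parallel to the membrane. You are looking for thin, crowded rhomboids, roughly 0.3 to 0.4 micrometres wide, sometimes several layers deep. Judge them face-on, because from the edge they will pass for rods running around the cell.

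Repeat this in several cells, always note the tissue, and compare like with like. Grains higher up do not cancel plates below. If you have no hypothallus at all, try the side walls of epithallial and meristem cells, and if those offer only irregular grains, leave the shape undetermined.

Rhomboids plus radial secondary rods support the Lithophylloideae, but will not give you a species. Remember, too, that this advice rests on sparse qualitative evidence, and laboratories have had mixed results. Published schemes use epithallial and meristem walls, and other clades might have hypothallial rhomboids. Test it on sequenced references, especially before trying another genus.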